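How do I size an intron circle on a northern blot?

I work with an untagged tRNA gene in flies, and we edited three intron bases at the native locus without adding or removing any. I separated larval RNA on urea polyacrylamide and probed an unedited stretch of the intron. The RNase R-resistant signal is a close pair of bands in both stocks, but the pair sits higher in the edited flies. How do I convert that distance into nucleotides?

You cannot convert it reliably, and the difference may be zero nucleotides. A probe only shows where the RNA stopped in the gel. Tagged or not, a small circle may remain partly folded in urea, so changing three bases could change its speed. Interpolating between markers would turn any shape effect into imaginary extra sequence. Nor does the pair of bands establish two splice sites.

Get the length from the sequence instead. Make cDNA from both stocks and amplify across the ligation point with primers facing away from each other in an unedited region. Clone the products and read several from each stock, or recover the upper and lower RNA bands from a parallel gel and analyze them separately. Align everything to the appropriate unspliced transcript. A moved boundary will appear as exon sequence gained or intron sequence lost.

Until then, say only that the edited circle runs more slowly for an unknown reason. If the junctions are identical, conformation and modification are your main candidates, though neither is proven. Evidence on how large these shifts can get is thin, so even a big one needs sequencing.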